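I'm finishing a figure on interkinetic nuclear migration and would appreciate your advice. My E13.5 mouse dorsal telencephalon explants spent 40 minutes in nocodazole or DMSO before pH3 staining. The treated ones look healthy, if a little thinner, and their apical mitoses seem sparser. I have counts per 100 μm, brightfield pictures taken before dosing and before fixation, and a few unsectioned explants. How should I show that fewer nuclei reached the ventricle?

The thinner wall is the clue. Progenitors without microtubules become shorter and broader, which can extend the apical surface by a factor of about 1.2 to 1.3. Mitoses would then look about one-fifth sparser through geometry alone.

Start with your brightfield pairs, since this response has not been consistent across laboratories and needs verifying in your explants. Follow the apical curve between identical landmarks, along the sectioning direction, and divide final by initial length. Divide each nocodazole ratio by the DMSO ratio to obtain s. Then multiply that explant's count per 100 μm by s. Your figure should display the original density, s, and the product, with error bars that include uncertainty in s.

Next, stain the unsectioned explants for ZO-1 and view them en face. If mean endfoot area has risen by about s², use that larger multiplier for your fixed-thickness sections.

Describe only a surviving deficit as consistent with impaired migration. To say how many nuclei failed to arrive, follow them live, because nocodazole may prolong mitosis too.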